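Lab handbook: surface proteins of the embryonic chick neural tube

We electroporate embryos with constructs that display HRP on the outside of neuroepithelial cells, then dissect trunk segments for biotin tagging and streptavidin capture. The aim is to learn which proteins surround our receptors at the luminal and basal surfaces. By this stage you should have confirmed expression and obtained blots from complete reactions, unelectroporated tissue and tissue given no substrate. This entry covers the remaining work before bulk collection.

The customary recipe is 500 µM biotin-phenol with a one-minute reaction, but in tissue it can label chiefly the basement membrane, wherever the receptor lies. Excess radicals probably saturate their surroundings and move on to tyrosine-containing matrix. Blank control lanes cannot rule this out, because the misplaced signal needs the complete reaction too.

1. **Begin with a luminal bait.** A basal bait lies beside the matrix and will look right even when labelling has spread.
2. **Test 500, 50, 40, 20 and 10 µM substrate.** This is the decisive step, and you may need a few dozen times less than usual. Soak for 30 minutes, react for one minute with 1 mM peroxide and quench, so that only concentration varies. Stopping at 15 seconds is an alternative way to make fewer radicals.
3. **Stain cross-sections for bait and biotin.** Measure the offset between their maxima across the full wall, because a field cropped to the lumen hides distant signal. Faint luminal staining can accompany too much labelling, so look outward before adding substrate or detergent.
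4. **Calculate a biotin ratio for each cell.** Use R = (bait-domain intensity − background) / (matrix intensity − background). This separates correct placement from mere brightness.
5. **Choose a condition with high R and no appreciable offset.** Signal must also be detectable from embryo to embryo, or there will be too little to capture.
6. **Check any outer ring with collagenase.** Incubate labelled, fixed tissue in 0.05% enzyme for 30 minutes. A matrix ring should go, after which stronger illumination can reveal dim local signal.
7. **Image the final condition before proteomics.** Return to step 2 for every new compartment or preparation. Whole embryos, for example, may need more substrate than cut segments.

Treat these amounts as provisional. They are borrowed from limited microscopy in fly ovaries, and their benefit has not been checked by mass spectrometry. Your sections are the test of whether they suit chick tissue.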